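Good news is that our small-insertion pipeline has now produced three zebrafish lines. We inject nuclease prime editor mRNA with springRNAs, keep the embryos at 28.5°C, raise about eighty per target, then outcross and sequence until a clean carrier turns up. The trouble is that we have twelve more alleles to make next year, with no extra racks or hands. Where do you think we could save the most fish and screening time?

I'd expect the biggest saving from replacing your springRNAs with pegRNAs carrying a short homology arm, followed by choosing founders before you outcross. An arm can give several times more exact insertions, probably because it anneals at the junction that end joining often repairs imprecisely. The gain will vary by locus, so confirm it in embryos before raising fewer fish.

Also check your three successes to see how many founders you screened per clean carrier, since that sets how far you can cut. If one in ten transmits, thirty screened adults give a 96% chance of at least one, but at one in twenty that drops to 79%.

I'd make these changes:

- Add about 13 bases of homology template between the scaffold and insert template. An abasic spacer is unlikely to substitute for this, as it reduces scaffold insertions in embryos without clearly adding exact ones.
- Test before using tank space. Compare two or three guides per allele, initially including your springRNA design, by amplicon sequencing about ten embryos each, and raise the siblings from the best. Around 5% exact insertion among all reads is a reasonable working threshold.
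- Try 32°C for the first day or two, since warmer incubation can improve prime editing. Split a clutch with a proven guide and compare exact edits, deformities and survival before adopting it.
- Raise thirty to forty per good target, in three waves of four alleles. That roughly halves your fish and lets you reuse tanks.
- Sequence sperm from the males in one barcoded run, then cross only the best two or three. Sperm measures the germline directly, whereas fin clips are only a rough guide. Keep the females as reserves.
- When you do screen by crossing, test about six pools of ten embryos per founder. Raise F1 only from positive founders, in numbers matched to their transmission rate, and confirm each retained carrier's allele by sequencing.

For targets still giving mostly imprecise insertions, try the pegRNA with the nickase editor, which is usually cleaner but may insert less often. Where editing varies widely between embryos, live larval genotyping lets you raise only the best, though the extra handling makes it worthwhile mainly for difficult alleles.

Wherever the design allows, have the insertion create a restriction site or support an allele-specific PCR. With fifteen lines to maintain, routine genotyping could otherwise become your next bottleneck.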